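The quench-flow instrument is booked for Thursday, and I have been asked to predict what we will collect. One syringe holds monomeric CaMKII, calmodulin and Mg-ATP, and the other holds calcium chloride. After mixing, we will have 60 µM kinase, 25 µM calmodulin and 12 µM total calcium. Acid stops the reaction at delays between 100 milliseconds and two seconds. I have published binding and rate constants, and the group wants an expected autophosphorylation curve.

Above all, I must integrate calcium loading over time, separately for each calmodulin lobe. The N-lobe releases calcium quickly and the C-lobe fills slowly, so with so few ions they should rarely be full together. Taking fully loaded calmodulin (CaM4) from an equilibrium equation could put my curve a hundredfold too high. Letting only CaM4 bind kinase errs downward, but only severalfold, so I cannot count on cancellation.

I will write mass-action equations for zero, one or two ions per lobe, both free and kinase-bound, all sharing the 12 µM calcium. Each binding cycle must give the same overall affinity by either route. Bound subunits will pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one full lobe.

Then I will vary the uncertain constants, plot free calcium and every state, and confirm that summed CaM4 never exceeds 3 µM. The size of the shortcut's error has not been validated experimentally, so I will lay both predictions over Thursday's points.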